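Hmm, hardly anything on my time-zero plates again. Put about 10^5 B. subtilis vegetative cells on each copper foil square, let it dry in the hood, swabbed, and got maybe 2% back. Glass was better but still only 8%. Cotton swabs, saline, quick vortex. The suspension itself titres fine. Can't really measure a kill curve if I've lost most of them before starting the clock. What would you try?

Most of the loss is probably from drying, which vegetative B. subtilis tolerates poorly, with cotton swabs losing much of the rest. Copper also kills while the drop dries, so your time zero is already partway down the curve.

I'd drop the swabs and start the clock at inoculation. Put each square into 5 to 10 mL of Dey-Engley neutralising broth with a few sterile glass beads, vortex for a minute and plate promptly. For the exposure, use 20 µL drops in a humid box, sampling at 0, 5, 15, 30 and 60 minutes with matched glass controls.

To locate the loss first, compare three treatments in triplicate on glass: eluted wet, eluted dry and swabbed dry. Wet recovery should be roughly 70% or better. A fall between the first two points to drying, and between the last two, swabbing. If even wet recovery is poor, add 0.1% Tween 80 and vortex longer.

If only copper stays low, swabbing or vortexing may be finishing off copper-injured cells. To check, press hydrated Petrifilm onto extra copper and glass squares given a few hundred cells each, and compare with eluted duplicates, plating all the liquid by filtration. Keep those contact counts out of your elution curve.

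If you need dry exposure, spread 1 to 2 µL containing 10^6 to 10^7 cells so it dries within minutes, and express survival relative to glass at each time. Should glass losses stay high, switch to a drying-tolerant organism such as Staphylococcus epidermidis.

Also heat a portion of your suspension at 80 °C for 10 minutes and plate it. Your few survivors could be spores, which would give the curve a misleading plateau.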